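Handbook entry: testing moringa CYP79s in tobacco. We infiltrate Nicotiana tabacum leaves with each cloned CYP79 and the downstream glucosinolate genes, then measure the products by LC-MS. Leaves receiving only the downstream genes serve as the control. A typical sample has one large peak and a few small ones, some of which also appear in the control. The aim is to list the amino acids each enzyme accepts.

1. Include, at matched doses, an active CYP79 that does not use the amino acid in question, because host background can vanish when a CYP79 is working.
2. Report unsubtracted values beside both controls. Unless background proves stable, subtraction can erase real activity.
3. Call a peak equal to the no-CYP79 control unresolved, since it could be all host or all enzyme.
4. Do not subtract the second control instead. Evidence for suppression is thin, and weak enzymes may suppress less.
5. Name the downstream genes, because changing them can change the profile.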